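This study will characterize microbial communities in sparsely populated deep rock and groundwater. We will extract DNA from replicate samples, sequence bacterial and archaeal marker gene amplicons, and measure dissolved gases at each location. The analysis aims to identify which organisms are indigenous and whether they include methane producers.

Reads from such material come from both the habitat and DNA picked up during handling. The latter can include methanogens and other archaea, which occur in extraction blanks but escape contaminant lists compiled mainly for bacteria. Passing those lists will therefore not count as evidence of residence, however well the gases agree. We will sequence field, drilling water, extraction, and no-template controls with both primer sets and compare exact variants before filtering. Archaea will qualify as probable residents when found across replicates and absent from controls able to detect them.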